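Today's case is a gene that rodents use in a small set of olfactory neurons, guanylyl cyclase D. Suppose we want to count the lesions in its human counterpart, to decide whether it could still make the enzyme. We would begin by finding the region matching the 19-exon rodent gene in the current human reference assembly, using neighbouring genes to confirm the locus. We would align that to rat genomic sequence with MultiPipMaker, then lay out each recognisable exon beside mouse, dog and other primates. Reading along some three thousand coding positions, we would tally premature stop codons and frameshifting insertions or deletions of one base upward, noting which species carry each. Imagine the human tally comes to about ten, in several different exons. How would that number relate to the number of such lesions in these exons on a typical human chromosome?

We would expect essentially the same number, about ten, on a typical human chromosome, and we could conclude that the gene no longer makes the enzyme.

Since we are reading one reference sequence, we might wonder whether some lesions are sequencing errors or variants peculiar to its donor. Finished human sequence has roughly one error per hundred thousand bases or fewer, so across three thousand positions we would expect only a few hundredths of an error. Two human chromosomes differ at roughly one base in a thousand, giving us about three differences in these exons. Most would be substitutions that neither create nor remove a stop codon, and small insertions and deletions are roughly ten times rarer. An individual might therefore have one lesion more or fewer, but could hardly lack all ten.

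The comparison with other species strengthens our reading. The intact rodent and dog exons establish the reading frame, and neighbouring genes tell us that we have the right locus. Any lesion we find at the same position in other apes most likely predates the human lineage and is fixed in our species.

With stops and frameshifts scattered over several exons, skipping one exon or restoring one frame would not rescue the protein. We would classify human guanylyl cyclase D as a pseudogene.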